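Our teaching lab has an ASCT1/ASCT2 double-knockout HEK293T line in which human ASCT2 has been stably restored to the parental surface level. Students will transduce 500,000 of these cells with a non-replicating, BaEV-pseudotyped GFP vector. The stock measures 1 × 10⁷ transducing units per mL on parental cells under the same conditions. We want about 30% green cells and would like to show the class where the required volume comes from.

Start by checking that the target carries the receptor through which the titre was measured. For BaEV on HEK293T cells, this is mainly ASCT2.

Particles reach cells at random, so successful entries per cell follow a Poisson distribution with mean r × MOI. Here r is the target's efficiency relative to the titration cells. The chance of no entry is exp(−r × MOI), so the positive fraction is f = 1 − exp(−r × MOI). Rearranging gives MOI = −ln(1 − f)/r.

If the cells had only human ASCT1, r could be around 0.001 or lower, even with strong cell fusion. You would then have to measure r or change envelope. These cells have human ASCT2 restored to the parental level, so r is about 1 and the ordinary calculation holds.

For f = 0.30, the MOI is −ln(0.70), or about 0.36. Multiplying by 500,000 cells gives 180,000 transducing units. Dividing by the titre gives 0.018 mL, so the students should add 18 µL and proceed as usual.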